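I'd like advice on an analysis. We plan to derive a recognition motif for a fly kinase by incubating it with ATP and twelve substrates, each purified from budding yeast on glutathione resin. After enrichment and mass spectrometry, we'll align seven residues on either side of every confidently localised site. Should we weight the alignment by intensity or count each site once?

Either weighting presumes that every entry was generated by the process you're describing. If the input has a history of its own, a pattern fitted to the output blends the two, and confident measurements won't separate them.

Even substrates from bacteria can yield phosphosites with no enzyme added, although labs disagree about this and the source is unresolved. Yeast has many protein kinases, so I'd suspect it in your material too. Your motif could be diluted, or partly describe the host's enzymes, and intensity weighting might make that worse.

Check by incubating each substrate batch with ATP alone, at least three times, since background sites can flicker in and out between runs. Take these through the same digestion, enrichment and measurement as triplicate kinase reactions, with blanks between injections. Compare peak areas from all runs, normalised to a spiked standard, and admit a site to the alignment only when the fly kinase reproducibly raises it above those controls. Then count each admitted site once, as intensity also reflects how well a peptide ionises.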